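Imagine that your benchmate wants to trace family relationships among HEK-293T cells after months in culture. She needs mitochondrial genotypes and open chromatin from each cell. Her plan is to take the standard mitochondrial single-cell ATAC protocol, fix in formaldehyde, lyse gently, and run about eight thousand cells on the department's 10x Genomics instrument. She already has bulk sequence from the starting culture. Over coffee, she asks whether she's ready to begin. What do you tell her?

You tell her yes. Some of you heard "HEK-293T" and "formaldehyde" and wanted to suggest methanol, so let's recall where that advice belongs. It belongs to DNBelab C4. Take the formaldehyde preparation onto that system and these cells give a small mitochondrial share, which cold absolute methanol raises severalfold. Now, which instrument is she using? She's on 10x, with a protocol established on 10x.

So she fixes in formaldehyde, quenches, and permeabilizes just as the instructions say. She tagments the cells, makes her droplets and sequences the library. As always in this assay, she masks the stretches of nuclear genome that are copies of mitochondrial DNA before aligning, so that true mitochondrial reads land in the right place. Then she counts alleles cell by cell, compares them with her starting culture, and uses shared variants to identify relatives. The nuclear fragments under each barcode give her the matching chromatin profile.

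Tell her to finish her coffee and run the experiment as planned.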